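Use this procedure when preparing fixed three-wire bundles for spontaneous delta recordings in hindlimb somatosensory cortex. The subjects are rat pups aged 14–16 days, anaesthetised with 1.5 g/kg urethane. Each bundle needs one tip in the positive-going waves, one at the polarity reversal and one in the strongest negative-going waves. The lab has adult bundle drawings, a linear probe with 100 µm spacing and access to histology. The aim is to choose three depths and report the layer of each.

1. **Start with pup targets of about 200, 850 and 1,500–1,600 µm below the pia.** These correspond to layer II, the IV–V border and layer VI, with the outer two estimated from anatomy. At this age delta reverses gradually at about 750–900 µm and is most negative in layer VI. Adults reverse abruptly near 400 µm and peak in layer V.

2. **Do not copy or shrink the adult drawings.** Layer thickness is already adult-like, but middle-layer sinks are immature. A layer VI generator dominates, and its return currents make the upper layers positive. Copying puts the middle tip 350–500 µm too shallow, and scaling increases the error.

3. **Profile several pups before gluing any bundles.** The targets rest on few animals. Span the cortex with the linear probe and reference it to a neck wire, because a nearby reference distorts the landmarks.

4. **Locate each reversal.** Align to the pia and compute mean squared voltage at 0.5–3 Hz for each contact. Find the trough and check that simultaneous waves have opposite signs on either side, since low power alone does not establish a reversal. Build to the median depth and record the spread.

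5. **Allow for weak signals.** The minimum is broad, and a contact at 1,000 µm may be almost flat. Some pups barely reverse, and at days 14–15 deep power may have no clear peak within the cortex.

6. **Resolve unclear profiles with current source density.** This is proportional to −[V(z+h) − 2V(z) + V(z−h)]/h², where z is depth and h is 100 µm. Expect mainly deep sinks, whereas adults have broad sinks across layers III–V.

7. **Assign layers from marked tracks.** Processing shrinks tissue, so divide histological depths by √(section area after processing ÷ area before). The reversal serves as a layer marker only once calibrated for that age.

8. **Repeat the calibration for other conditions.** These depths are not established for other ages, areas, species, waking animals or evoked responses.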